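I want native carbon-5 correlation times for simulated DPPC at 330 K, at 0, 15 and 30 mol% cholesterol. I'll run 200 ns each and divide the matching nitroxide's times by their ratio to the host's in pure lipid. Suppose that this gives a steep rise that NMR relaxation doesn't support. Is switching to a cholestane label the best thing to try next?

Best answer. Any label leaves you using one exchange rate across a changing environment. If the environment acts differently on indicator and target, that rate drifts, and the drift looks like a real trend.

Your rise could belong almost entirely to the nitroxide. At 30 mol% in simulated fluid DPPC, it can slow about twofold while the host, though much more ordered, keeps roughly its original effective time. There's no proven mechanism and other labs' findings are mixed, so check all three compositions.

Go back to the unlabelled lipids already in your trajectories. Compute the P2 autocorrelation of the normalised cross product of their two carbon-5 C–H bonds on sn-2. Fit two exponentials plus a plateau, leaving order and time independent, because a cone with fixed diffusion would force a speed-up. Use the weighted decay times as your host values, and retire the single conversion factor.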